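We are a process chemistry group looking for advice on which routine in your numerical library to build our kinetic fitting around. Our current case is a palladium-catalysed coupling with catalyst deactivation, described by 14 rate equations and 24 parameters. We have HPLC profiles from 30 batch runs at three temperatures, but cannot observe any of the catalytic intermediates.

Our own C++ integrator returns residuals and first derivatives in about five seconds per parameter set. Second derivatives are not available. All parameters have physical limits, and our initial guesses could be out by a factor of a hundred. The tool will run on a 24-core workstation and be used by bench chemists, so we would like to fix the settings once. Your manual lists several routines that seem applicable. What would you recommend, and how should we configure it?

Use the bound-constrained nonlinear least-squares routine that accepts your Jacobian, preferably a trust-region version, and run it from many starts. It approximates curvature from first derivatives and usually needs fewer evaluations than a general minimiser.

1. Fit log rate constants at the middle temperature, plus activation energies, to reduce Arrhenius correlations. Scale the variables to similar size and supply your physical limits as bounds.
2. Weight residuals by HPLC error, for example 3% plus a floor near the quantitation limit.
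3. Run 96 Latin hypercube starts, one per core at a time, covering a hundredfold either side of your rate guesses, within bounds. At 100 to 200 evaluations each, expect 35 to 70 minutes.
4. Set relative tolerances of 1e-8 for integration and 1e-6 for cost and step, with a cap of 300 evaluations. Treat failed integrations as rejected steps.
5. Report success when five starts agree within 0.1 of the best chi-squared. Otherwise, launch another batch automatically.

With unobserved intermediates, some constants will probably be determined only in combination. Have the tool flag wide confidence intervals and parameters at bounds, and test it on simulated data before freezing the settings.

If there is a choice of step solver, start with the two-dimensional subspace option, since exact steps can be more exposed to errors in the approximate curvature. It may not win for your kinetics, so try both from identical starts and compare good fits per Jacobian evaluation.

If outlying peaks are common, add a Huber loss. Keep bounded quasi-Newton as a fallback for fits that stall with large residuals.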